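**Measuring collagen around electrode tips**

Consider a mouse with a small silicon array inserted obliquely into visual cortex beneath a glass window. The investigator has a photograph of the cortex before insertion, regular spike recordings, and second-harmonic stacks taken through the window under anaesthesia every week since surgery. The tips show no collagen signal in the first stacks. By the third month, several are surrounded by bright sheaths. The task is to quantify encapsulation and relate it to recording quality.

The interpretation of tip collagen depends on how the specimen reached the microscope. On an explanted array, it may be ordinary pia that was stripped from the brain and carried over the tips during removal. Such specimens call for matching vessels to a pre-implant photograph, followed by a check of the recordings for evidence of penetration.

Here every image was acquired in the living animal with the device in place. No extraction has occurred that could have moved the pia, and the sheaths developed around tips that were initially bare. They can be scored as encapsulation in the standard way.

Register the weekly stacks to the shanks and define a region of fixed size around each tip. Keep acquisition settings consistent, apply the same background rule throughout, and exclude the walls of normal vessels. Measure sheath thickness at each time point, noting any sessions in which the window has clouded. Then compare thickness with spike amplitude from the same week, treating successive observations of an electrode as repeated measures.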